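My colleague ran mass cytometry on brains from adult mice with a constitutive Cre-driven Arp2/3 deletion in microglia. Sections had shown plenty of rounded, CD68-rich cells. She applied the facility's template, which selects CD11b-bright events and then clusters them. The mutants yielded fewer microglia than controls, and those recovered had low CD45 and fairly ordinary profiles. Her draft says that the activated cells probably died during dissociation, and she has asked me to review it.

The missing cells may still be in the files. Following developmental Arp2/3 loss, reactive microglia can keep low CD45 while dividing into CD11b-bright and markedly CD11b-dim populations. Metal-tagged antibodies detect the same antigens as fluorescent ones, so this template could remove the most altered cells before clustering begins. Low CD45 is no evidence that activated cells died.

Return to all live, single CD45-positive events, exclude CD3, CD19, Ly6C and Ly6G, and display CD11b down to background, judged with a metal-minus-one control. Do not demand P2RY12 or TMEM119, which may also be reduced. If the CD45-low band contains two populations, report dim/(dim + bright) for each mouse, along with CD45 and CD11b intensities in each, and recluster with both included. Treat Cre-only controls identically.

Then check tissue that has never been dissociated. Validate IBA1 against nuclear PU.1 in both genotypes and score CD11b among IBA1-positive cells. Many unstained cells would support marker loss, although the percentages need not match across assays. The split rests on limited evidence, so these checks should decide the wording.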